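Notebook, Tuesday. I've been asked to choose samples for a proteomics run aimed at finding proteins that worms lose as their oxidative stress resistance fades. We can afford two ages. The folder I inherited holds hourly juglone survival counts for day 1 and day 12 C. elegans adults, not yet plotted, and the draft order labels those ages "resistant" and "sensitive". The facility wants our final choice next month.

Worm stress resistance can rise before it falls. On juglone, day 3 may be strongest and day 1 weaker even than day 12, so our labels could be backwards. I'll first assay days 1, 3, 5, 8 and 12, then submit the peak age and a clearly weaker, later one. Findings differ among labs, so our own curve must decide. I also want paraquat and heat rankings before interpreting any proteins. Early gains may be true protection, but juglone uptake is untested, and I could end up chasing differences in dose.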